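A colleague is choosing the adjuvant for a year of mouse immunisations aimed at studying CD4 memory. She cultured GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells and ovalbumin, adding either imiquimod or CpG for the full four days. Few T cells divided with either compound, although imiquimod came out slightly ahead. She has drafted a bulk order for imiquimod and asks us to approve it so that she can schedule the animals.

This order could commit the year to the weaker adjuvant. Both agonists induce nitric oxide and prostaglandin E2, which suppress division, and blocking nitric oxide alone restores little. She should repeat the assay with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both inhibitors, dividing each response by ovalbumin alone in that arm. Even the rescued winner may disappoint in animals. Lower suppression, nitrite and prostaglandin E2 without inhibitors may be the better guide, though evidence is thin. Before ordering, she should measure these and confirm expansion in mice around day eleven.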